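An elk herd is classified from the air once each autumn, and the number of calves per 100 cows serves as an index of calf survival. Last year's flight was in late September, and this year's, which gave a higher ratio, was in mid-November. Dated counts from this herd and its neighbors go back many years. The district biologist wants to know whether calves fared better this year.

Suppose C calves and F cows are alive, and observers find fractions p and q of them. The expected ratio is approximately

R = 100 × (C/F) × (p/q).

Calf deaths lower C/F. But if mothers join conspicuous groups later than other cows, p/q climbs, and R can rise while calves die. November's count therefore need not be conservative.

Approximating the combined change by a straight line with daily slope b gives

adjusted R = observed R − b × (survey day − reference day).

Estimate b by regressing historical ratios on day of year and year, with a random herd intercept, separately for growing and declining periods. This fails if flights have moved so steadily later that date and year are inseparable.

Adjust both counts to a day within the sampled range. Repeat at both confidence limits of b, even if it is nonsignificant, and include sampling error. If the difference could be zero, improvement is not established.

Autumn rises are known from observational caribou counts and their cause is untested, so let the elk records determine the slope's sign and size.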